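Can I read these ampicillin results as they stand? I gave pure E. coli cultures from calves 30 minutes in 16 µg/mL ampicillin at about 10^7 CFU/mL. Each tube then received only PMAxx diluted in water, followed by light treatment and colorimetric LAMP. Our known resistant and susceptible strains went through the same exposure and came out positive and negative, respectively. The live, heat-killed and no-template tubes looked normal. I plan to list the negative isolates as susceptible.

PMAxx reports whether it can enter a cell, which is not always the same as whether that cell is dead. This becomes a problem when ampicillin is followed by dye plus Gram-negative enhancer: even resistant E. coli can go negative while live and heat-killed controls look perfect. Your tubes received dye alone, so that combination never arose. Your ampicillin-exposed reference strains also separated properly. Go ahead and list the negative isolates as presumptively susceptible, as you normally would with this rapid test, and keep both exposed strains in every run.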